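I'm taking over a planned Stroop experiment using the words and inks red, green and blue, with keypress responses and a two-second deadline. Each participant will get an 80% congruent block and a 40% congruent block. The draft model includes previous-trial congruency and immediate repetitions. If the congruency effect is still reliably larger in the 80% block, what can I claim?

The argument would be one by elimination, in which whatever survives cleanup is called signal. That fails whenever a leftover contributor is more plentiful on one side of the comparison. I'm reminded of binding assays based on a fluorescent probe's tumbling. Spinning the cell extract clears debris but leaves nucleic acids, which mimic binding, probably by thickening the solution.

My covariates are the spin, and older word-response pairings stay in solution. A word's required response matches its last one on 80% of congruent and 10% of incongruent trials in one block, against 40% and 30% in the other. Those gaps differ by 0.6, so a 30 ms matching benefit would hand me 18 ms of apparent control.

I couldn't yet claim control or accumulated learning. A word retrieves its latest response even when other trials intervene, and this can supply the whole effect. Since labs get differing results, I'll check it here. On the unfiltered data, I'll find each word's last appearance within participant and block and code response match as ±0.5. Then I'll compare models with and without it on identical trials. If the interaction goes, I'll report that retrieval suffices. If it stays, I'll report that this design cannot separate control from contingency learning.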